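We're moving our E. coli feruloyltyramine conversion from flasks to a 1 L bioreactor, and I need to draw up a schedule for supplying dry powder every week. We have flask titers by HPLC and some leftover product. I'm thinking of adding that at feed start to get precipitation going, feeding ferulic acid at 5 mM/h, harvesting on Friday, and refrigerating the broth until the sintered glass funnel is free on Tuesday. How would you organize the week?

Most people would seed first, hoping for an easier harvest. Expect instead a funnel that clogs more readily, the same titer, and an early respiration dip regardless. Let the product precipitate unaided, and feed through the dip.

Move the harvest too, since broth kept beyond a couple of days at 4 °C can filter poorly. Book the funnel first and schedule the run backward from it.

Support for omitting seeds is limited, so you could time fresh seeded and unseeded broths side by side. Otherwise, build your week around unseeded runs filtered on harvest day.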